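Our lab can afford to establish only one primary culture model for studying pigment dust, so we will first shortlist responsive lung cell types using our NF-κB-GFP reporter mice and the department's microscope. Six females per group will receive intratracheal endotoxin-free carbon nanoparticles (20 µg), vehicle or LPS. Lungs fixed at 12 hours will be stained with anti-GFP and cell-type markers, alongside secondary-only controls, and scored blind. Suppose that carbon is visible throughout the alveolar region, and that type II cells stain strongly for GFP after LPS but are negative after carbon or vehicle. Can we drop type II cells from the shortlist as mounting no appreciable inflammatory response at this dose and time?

I first need to know whether the negative could be a technical failure. Carbon is visible throughout the alveolar region, so poor delivery is unlikely. The LPS group shows that type II cells can express the reporter and that I can detect it after fixation. Carbon can absorb fluorescence, but at 20 µg, with much of it collected by macrophages, I doubt it could hide the signal in every type II cell. GFP is also normally stable enough that a strong early burst should still show at 12 hours. I therefore accept that carbon produced little reporter expression in these cells.

The proposed conclusion, though, concerns their whole inflammatory response, and I have measured the output of one NF-κB-driven construct. LPS is an exceptionally strong stimulus for that pathway, so it doesn't tell me whether weaker activation would cross my staining threshold. Nor does it test the other routes a particle might use. Particle-induced oxidative stress can signal through MAP kinases and AP-1, and chemokine output can rise through mRNA stabilisation with little additional NF-κB activity. Type II cells can make neutrophil attractants such as CXCL1 and CXCL5, and they are numerous enough that modest output per cell could matter.

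Would anything in this experiment look different if they were doing that? They could still be bright after LPS and negative after carbon. Blind scoring and six mice per group make that pattern reliable without distinguishing its two explanations. With only one culture model affordable, a false exclusion could commit me to studying the wrong cell.

The direct test is to isolate type II cells 12 hours after carbon or vehicle and measure a few inflammatory transcripts, including Cxcl1, Cxcl5 and Ccl2, by qPCR, which requires no established culture. Until then I would keep them on the shortlist, because dropping them on GFP alone carries a real risk of discarding an important responder.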